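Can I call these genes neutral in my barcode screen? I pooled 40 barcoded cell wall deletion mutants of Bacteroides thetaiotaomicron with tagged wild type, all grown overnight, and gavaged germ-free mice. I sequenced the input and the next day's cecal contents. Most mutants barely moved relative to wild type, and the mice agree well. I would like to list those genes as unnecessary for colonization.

Best answer: You need a second pool first. Some envelope mutants are deformed during growth but look normal once growth stops. An overnight pool can send them through bile in their sturdiest state, and they may divide again only in sheltered sites. Deeper sequencing cannot reveal a loss that never happened.

Image the strains in both phases in your inoculum medium. Build one stationary and one exponential pool, timing harvests from individual growth curves and checking shapes before mixing. Plate to equalize viable doses, and handle both pools alike.

For each barcode and mouse, divide the mutant-to-wild-type output ratio by that ratio in its own input pool. Reads also count dead cells, so check inputs against each strain's plate counts. Compare the logs of these indices between pools. Passage both pools in broth to spot general costs, and test brief bile survival in each phase for mutants that differ.

The evidence for such masking is narrow, and your second pool will show whether it applies. Until then, label your scores as stationary-phase results, with exponential inocula untested.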